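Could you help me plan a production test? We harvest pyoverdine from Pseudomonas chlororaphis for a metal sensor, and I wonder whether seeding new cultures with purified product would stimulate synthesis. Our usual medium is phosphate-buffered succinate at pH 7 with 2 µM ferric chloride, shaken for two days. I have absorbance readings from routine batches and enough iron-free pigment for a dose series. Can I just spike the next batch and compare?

Change the iron salt first. With ferric chloride, your untreated cells are probably iron-limited and producing heavily. A spike delivers iron, so it may look inhibitory even if it can induce synthesis. Fresh ferrous sulfate at the same concentration can keep the control repressed for two days without a chelator.

1. Prepare iron-free, phosphate-buffered medium with 4 g/L succinic acid at pH 7, using acid-washed glassware.
2. Add pyoverdine at 0, 1, 3 and 10 µM to triplicate flasks. It must go in before the iron so that it can bind the metal before precipitation.
3. Freshly dissolve 27.8 mg FeSO₄·7H₂O in 100 mL water, filter at 0.2 µm, and immediately add 2 mL per liter, giving 2 µM.
4. Prepare a matching series with 2 µM ferric chloride, plus unspiked flasks with 1 µM ferrous sulfate.
5. Inoculate lightly and shake at room temperature for two days.
6. Record growth, pellet the cells, and read the supernatant at 400 nm in a 1 cm cuvette. Divide by 0.019 and subtract the spike to obtain net synthesis in µM.
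7. Check that the unspiked 2 µM ferrous cultures grew but made almost no pigment. The evidence comes from one strain of another species, so you may need to titrate to the lowest repressing iron level.
8. Compare each dose with its own salt's control. A rise in the ferrous series indicates induction. Binding is one-to-one, so if 1 µM pyoverdine induces while 1 µM iron alone represses, simple sequestration is unlikely.
9. If possible, control for iron delivery with a foreign pyoverdine that you have shown feeds a mutant lacking your strain's own pyoverdine receptor. An unusable one would induce through starvation.

Induction would fit receptor-mediated feedback without proving it. It also need not improve your harvest, since unspiked ferric cultures may still yield the most.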